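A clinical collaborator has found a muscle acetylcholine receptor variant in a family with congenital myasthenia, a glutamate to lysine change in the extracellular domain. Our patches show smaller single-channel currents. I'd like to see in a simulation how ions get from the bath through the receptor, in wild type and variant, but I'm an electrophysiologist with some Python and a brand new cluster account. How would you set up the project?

I'd run atomistic simulations of the whole receptor under voltage, building in CHARMM-GUI and running in GROMACS with CHARMM36m. Get wild type working first.

The starting structure matters most, because most muscle and Torpedo entries are resting or desensitized. Look for an open one and check its pore with HOLE. Failing that, model it on open alpha7, or study vestibule entry alone, which needs no open gate.

Embed it in POPC with 150 mM salt and 25 Å of water at each end, roughly 300,000 atoms. Ions may enter between subunits as well as from the top, and those gaps may start too narrow, starving inward current. So relax it for about 1 µs without backbone restraints or voltage, keeping agonist bound. Once the gap widths settle, pick at least two snapshots with open, hydrated pores. If the pore collapses, try gently restraining just its helices. Build the variant identically, remembering that there are two alpha subunits.

With each backbone restrained to its snapshot, run five 500 ns replicates per genotype at around minus 200 mV, setting the field to voltage divided by box height, then repeat at positive voltage. Budget one to two GPU weeks per run, and ask your cluster staff for a job script.

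Use MDAnalysis to count crossings, classify entry routes and map cation density. I'd expect fewer cations near the lysine. Compare rectification and the variant to wild type conductance ratio with your patches, since absolute values are often off twofold. While you wait, APBS electrostatic maps take an afternoon, and Brownian dynamics is a cheap fallback if crossings are scarce.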